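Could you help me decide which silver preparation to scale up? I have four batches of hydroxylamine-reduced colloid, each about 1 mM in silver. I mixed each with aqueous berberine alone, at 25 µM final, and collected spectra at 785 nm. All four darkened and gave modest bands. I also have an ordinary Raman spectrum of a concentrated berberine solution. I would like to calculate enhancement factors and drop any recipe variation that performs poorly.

Spectra like yours come from clusters that berberine itself creates, so they reflect the dose as well as the batch. Expect a sharp maximum near 1 µM, severalfold less at 10-100 µM and nothing at 0.1 µM. Before dropping anything, retest fresh portions at 0.5, 1, 2 and 5 µM, since your variations may shift the peak. Look for the strongest extinction near 700 nm, as darkening or calculated monolayer coverage won't locate it. Then compare (I_SERS/c_SERS)/(I_Raman/c_Raman) at one shared concentration near the peak. Excess berberine inflates c_SERS and makes good silver look poor.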